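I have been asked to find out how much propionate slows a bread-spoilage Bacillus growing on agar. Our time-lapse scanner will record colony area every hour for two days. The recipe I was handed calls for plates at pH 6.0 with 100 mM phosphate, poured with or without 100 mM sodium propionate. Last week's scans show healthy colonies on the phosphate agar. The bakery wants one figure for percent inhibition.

Normally I would accept those healthy colonies as clearing the buffer, but they cannot show what buffer and propionate do together. A buffer that is harmless alone can magnify or even reverse an acid's effect. I'll pour plates with and without propionate at 0, 10, 50 and 100 mM phosphate, using three independent cultures and checking surface pH before and after. Then I'll divide colony area by the acid-free area at the same phosphate level. If the ratios agree, one figure will do. Otherwise I'll report each with its final pH, since drift could also be responsible.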